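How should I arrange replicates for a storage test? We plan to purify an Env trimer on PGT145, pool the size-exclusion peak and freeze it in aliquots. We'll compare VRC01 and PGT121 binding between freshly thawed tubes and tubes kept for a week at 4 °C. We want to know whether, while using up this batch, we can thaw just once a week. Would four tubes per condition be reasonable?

Best answer: Your antigen passes through an antibody column, and a step that keeps only good binders can leave an unrepresentative population. With Env, this can shift epitopes far from the column antibody's footprint, probably through glycan differences, even in fully native-looking material. In one clade C trimer, PGT145 selection gives less VRC01 and PGT121 binding than PGT151 selection does.

To mislead you, though, that selection must differ between your groups, or your claim must extend beyond the selected material. All your tubes come from one pool, and that pool is all you're asking about. It may well be skewed, but both conditions start with the same mixture.

So go ahead with your single column. Four tubes per condition is a sensible start. Stagger the thaws so that everything is measured on one day, alternate the conditions at matched capture levels, and count each tube as one replicate.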